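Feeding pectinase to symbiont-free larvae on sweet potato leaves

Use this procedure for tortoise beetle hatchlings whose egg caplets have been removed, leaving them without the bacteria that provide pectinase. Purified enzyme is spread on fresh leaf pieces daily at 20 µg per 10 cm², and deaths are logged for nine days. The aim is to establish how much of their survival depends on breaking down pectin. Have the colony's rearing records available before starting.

1. Prepare vehicle, active enzyme, boiled enzyme and albumin, matching protein masses and wetting agent. Surface protein can nourish larvae that digest leaves poorly, so vehicle alone is an inadequate baseline for catalysis.

2. Assume that both protein controls will land midway, for example at 60% between 40% and 80%. Pilot this, because the expectation derives from one species, plant and dose.

3. Size for the narrowest relevant gap, since numbers chosen for the extremes will be roughly fourfold too low. For survival proportions p₁ and p₂, use n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² (80% power, two-sided α = 0.05). The example needs about 95 per group.

4. Multiply by 1 + (m−1)ρ for m larvae per box with correlation ρ, because boxmates are not independent.

5. Assay the boiled stock, since leftover activity also produces partial rescue. Verify the active stock in the wetting agent and gut.

6. Fit a Cox model accounting for boxes. Report active versus boiled for catalysis and albumin versus vehicle for protein, so that the benefits stay separate.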